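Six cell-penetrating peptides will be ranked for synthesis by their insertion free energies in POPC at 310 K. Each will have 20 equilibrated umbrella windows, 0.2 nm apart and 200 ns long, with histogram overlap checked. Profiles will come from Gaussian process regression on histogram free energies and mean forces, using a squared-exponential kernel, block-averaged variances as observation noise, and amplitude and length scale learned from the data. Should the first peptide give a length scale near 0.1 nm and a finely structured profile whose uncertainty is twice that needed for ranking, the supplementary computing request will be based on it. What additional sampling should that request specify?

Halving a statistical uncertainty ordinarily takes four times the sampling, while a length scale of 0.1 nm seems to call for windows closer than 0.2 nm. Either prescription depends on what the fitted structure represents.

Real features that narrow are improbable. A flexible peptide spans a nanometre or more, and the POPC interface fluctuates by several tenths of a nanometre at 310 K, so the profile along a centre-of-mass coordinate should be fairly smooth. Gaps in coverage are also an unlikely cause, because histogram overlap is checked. Before costing anything, it is worth asking whether the reported uncertainty measures a shortage of data at all. A short length scale widens the error bars by preventing neighbouring observations from supporting each other, and the scale can become short simply because the fit is permitted too little noise. Here the noise is fixed at block variances. These cover sampling fluctuations, but no squared-exponential kernel describes a real profile exactly, and numerical errors and ignored correlations add further residuals. The regression can accommodate them only as fine structure. Buying more precise data risks making it chase them harder.

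The request should wait for a reanalysis of the first peptide. Learn two noise variances, one for histogram values and one for mean forces, alongside the kernel parameters, keeping the block estimates only for comparison. If the inferred noise is larger and the scale lengthens, the original fit was probably responsible. How much precision this recovers cannot be known beforehand, so specify extra sampling only if the refitted uncertainty still prevents ranking.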